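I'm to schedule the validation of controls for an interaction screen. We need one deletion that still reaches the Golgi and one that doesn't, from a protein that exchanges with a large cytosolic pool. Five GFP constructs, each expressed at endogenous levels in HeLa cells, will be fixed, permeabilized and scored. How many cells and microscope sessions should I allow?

Overexpression is the obvious worry, but endogenous levels dispose of it. What remains is that every replicate passes through the same chemistry before I see it. If a treatment retains some material better than the rest, repetition only makes a biased answer more precise. Resin-embedded muscle can lose collagen's X-ray peaks, nobody knows how, although the tissue contained collagen all along.

For me, probable washout of cytosolic protein could make a nearly untargeted deletion pass as the positive control, even with others looking diffuse. Processing might also strip real Golgi signal and hand me a false negative control. Neither happens in every lab, so I must check my constructs.

I'll therefore book live confocal time, say three sessions from independent transfections, totalling 20–30 cells per construct and including wild type and free GFP. Each needs an hour beforehand for BODIPY TR ceramide labelling and chase. I'll measure the percentage of background-corrected GFP within the dye-defined Golgi, fix afterwards for comparison, and choose both controls from the live percentages.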